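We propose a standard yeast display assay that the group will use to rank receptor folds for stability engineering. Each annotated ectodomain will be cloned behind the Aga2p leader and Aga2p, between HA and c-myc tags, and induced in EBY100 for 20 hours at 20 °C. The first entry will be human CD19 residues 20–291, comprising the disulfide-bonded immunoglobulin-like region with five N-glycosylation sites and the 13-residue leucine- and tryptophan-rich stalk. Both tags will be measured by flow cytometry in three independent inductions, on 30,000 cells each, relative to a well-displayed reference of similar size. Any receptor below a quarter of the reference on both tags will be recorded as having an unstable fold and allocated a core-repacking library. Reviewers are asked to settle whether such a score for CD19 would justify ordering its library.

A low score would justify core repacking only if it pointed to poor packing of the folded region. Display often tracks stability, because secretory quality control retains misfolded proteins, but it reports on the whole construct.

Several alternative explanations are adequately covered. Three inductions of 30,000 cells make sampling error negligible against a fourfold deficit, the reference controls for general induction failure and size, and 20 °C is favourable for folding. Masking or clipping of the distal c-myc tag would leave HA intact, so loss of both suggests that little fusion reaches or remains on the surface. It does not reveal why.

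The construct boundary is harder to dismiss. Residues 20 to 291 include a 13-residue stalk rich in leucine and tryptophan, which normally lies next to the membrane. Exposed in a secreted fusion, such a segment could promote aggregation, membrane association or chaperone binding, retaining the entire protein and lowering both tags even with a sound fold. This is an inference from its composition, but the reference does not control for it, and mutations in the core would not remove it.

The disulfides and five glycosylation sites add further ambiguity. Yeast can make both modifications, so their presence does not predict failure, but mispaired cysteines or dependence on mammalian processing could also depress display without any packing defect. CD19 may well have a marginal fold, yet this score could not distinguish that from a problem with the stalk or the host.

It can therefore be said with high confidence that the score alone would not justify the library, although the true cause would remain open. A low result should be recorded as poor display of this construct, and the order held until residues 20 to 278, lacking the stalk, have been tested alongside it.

That comparison needs a clear interpretation in advance. Recovery of both tags would implicate the boundary, but would it certify the fold? HA and c-myc are linear epitopes, so they are detected whether the domain between them is native or not. They report folding only insofar as the cell refuses to export a misfolded protein, and that filter may be incomplete.

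Whether it is incomplete for CD19 cannot be settled from the sequence. Limited experimental evidence on this receptor indicates that removing the stalk greatly improves display, while the trimmed wild-type protein still folds poorly and binds conformational antibodies only weakly. A boundary problem and an unstable fold can therefore occur together.

The two constructs should be compared in three inductions, with a conformational antibody such as FMC63 measured alongside the tags. A sample heated to about 70 °C for ten minutes should lose that binding, confirming that it reports structure. If the trimmed construct displays well but binds weakly, stabilisation is still warranted and should start from residues 20 to 278. No library should be ordered on the original score.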